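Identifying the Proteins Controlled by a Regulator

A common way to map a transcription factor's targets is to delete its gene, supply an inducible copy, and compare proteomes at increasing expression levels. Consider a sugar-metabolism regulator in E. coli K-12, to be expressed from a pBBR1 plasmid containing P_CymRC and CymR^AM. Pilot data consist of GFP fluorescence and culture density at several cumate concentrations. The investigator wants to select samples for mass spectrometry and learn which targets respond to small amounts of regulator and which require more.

The target list depends on the reference sample. If uninduced cells already contain the regulator, its most sensitive targets may be responding before cumate is added and can be missed. CymR^AM invites this error. Its substitutions, S110G and A171V, elevate basal expression on pBBR1 and leave a narrower interval for setting intermediate levels. The mechanism and exact size of the added leak are not established.

Begin by reverting both positions, to serine and alanine respectively, within the existing codon-optimized cassette. Leave P_CymRC in place. The product is called CymR^GV, although it encodes the wild-type residues, and it is expected to leak less than either the evolved or the canonical circuit.

Verify that expectation with all three on one backbone in the experimental strain. It rests on only two species and could shift with copy number or repressor abundance. An unexpected order calls for exchanging the residues in both directions, which separates the protein's contribution from those of codons and promoter.

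Then repeat the calibration. Include a solvent-only culture, cover a few micromolar to approximately 200 µM cumate, and go further if the curve has not flattened. Expression equals (fluorescence − blank fluorescence)/(OD600 − blank OD600). Evaluate the lower limit, upper limit and breadth of the transition separately, and spread the proteomics doses across that transition.

Examine the off state with a western blot for the regulator. Follow with a more sensitive test, such as expressing LacZ in a lacZ deletion strain and comparing uninduced product with an enzyme-free control. Some activity may persist without detectable protein. Where that would compromise the reference, try single-copy integration and reassess.

Finally, submit four control conditions: the empty circuit and the circuit-free backbone, each with and without cumate. CymR alone can cause proteome changes that cumate largely reverses, as it does in Burkholderia. Such changes would otherwise look like targets of the regulator.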